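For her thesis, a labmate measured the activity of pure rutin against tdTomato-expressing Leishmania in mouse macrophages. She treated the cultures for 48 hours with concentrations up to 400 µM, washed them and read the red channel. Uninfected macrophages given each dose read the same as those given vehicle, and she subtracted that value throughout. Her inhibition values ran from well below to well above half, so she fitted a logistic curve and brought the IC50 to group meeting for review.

Her analysis is sound. The flavonoids that compromise this assay are flavonol aglycones, such as galangin and fisetin. At tens of micromolar they can add red background to macrophage cultures, which washing and blank subtraction may fail to remove. Parasite survival then looks higher than it is, and the IC50 must be obtained by counting stained amastigotes.

Rutin is a glycoside and is not expected to behave that way. The chemical explanation for the difference is still a hypothesis, but she does not need to rely on it. Her treated, uninfected macrophages were no brighter than vehicle controls at any dose, which shows that rutin adds no detectable light with her cells and filters.

She can therefore keep every concentration, calculate inhibition as 100 × (1 − treated signal/vehicle signal) from the corrected readings, and use her fit, since the points bracket 50%. The fluorescence IC50 can go into the thesis, accompanied as usual by the reference drug control and macrophage toxicity over the same 48 hours.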